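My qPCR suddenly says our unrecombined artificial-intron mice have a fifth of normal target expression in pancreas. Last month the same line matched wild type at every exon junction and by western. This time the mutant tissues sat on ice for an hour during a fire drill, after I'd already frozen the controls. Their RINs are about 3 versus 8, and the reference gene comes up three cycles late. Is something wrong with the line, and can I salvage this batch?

Your line is almost certainly fine. Pancreas is packed with RNases, and an hour on ice readily explains a RIN of 3 and a late reference gene. Normalization doesn't correct this because transcripts and amplicons are affected unequally. Last month's RNA and protein results are the ones to trust.

This batch can't be rescued for a quantitative comparison, since all the mutants were damaged and none of the controls were. Random priming and amplicons of 70 to 100 bp may confirm that the correctly spliced transcript is present, but I wouldn't report a fold change. Leftover tissue is fine for genotyping, although proteolysis makes a western unreliable too.

Repeat with three or four mice per genotype, alternating mutants and controls and finishing each before starting the next. Take the pancreas first and, within a minute or two, snap-freeze a 20 to 30 mg piece or homogenize it in at least 1 ml of cold TRIzol. Don't let frozen pieces thaw before lysis, and save a separate one for protein. Aim for comparable RINs of 7 or above and use two reference genes.

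If mice are scarce, rerun last month's RNA to confirm that the assay still behaves. I would only revisit splicing or unintended recombination if fresh, intact samples also came out low.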